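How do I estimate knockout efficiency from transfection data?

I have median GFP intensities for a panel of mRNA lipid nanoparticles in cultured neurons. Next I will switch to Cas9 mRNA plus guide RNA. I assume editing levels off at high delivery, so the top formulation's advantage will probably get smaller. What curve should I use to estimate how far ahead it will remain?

A quick curve fit could name the wrong winner. Any rising, saturating curve preserves your GFP order, yet that order can flip when the cargo changes. Editing needs a long mRNA and a small guide functioning together, and a much dimmer formulation can do that better. The evidence is sparse, so there is no known reversal rate or conversion factor.

Keep the dim candidates, using GFP only to check delivery and toxicity. Make a small batch of each with equal masses of Cas9 mRNA and one chemically modified guide. Dose at least triplicate wells with 125 ng total RNA per 20,000 cells in 100 µL, and run a lower dose too. Allow about two weeks for indels to accumulate, then sequence.

The advantage you want is one formulation's mean indel fraction divided by another's at equal dose and time. Read it alongside viability, and reproduce it with fresh particles and neurons before committing. If batch variation covers the gap, take the less toxic or cheaper formulation.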